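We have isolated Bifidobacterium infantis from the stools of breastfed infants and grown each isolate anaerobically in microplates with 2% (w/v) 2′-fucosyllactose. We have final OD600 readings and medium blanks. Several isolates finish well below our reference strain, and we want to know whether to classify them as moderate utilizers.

Each endpoint samples a yield curve, Y(c), at one concentration, so Y(2%) ≤ max Y. Equality is unsafe to assume, because biomass can drop with increasing sugar, leaving nearly half the maximum unseen. How commonly this happens is unknown. Classification therefore requires locating the maximum. Keeping inoculum and medium strength constant, grow biological triplicates on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% for about 72 hours. Subtract blanks, confirm the highest endpoint in a fresh run and classify from that, stating its concentration. The fraction originally missed is 1 − Y(2%)/max Y.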